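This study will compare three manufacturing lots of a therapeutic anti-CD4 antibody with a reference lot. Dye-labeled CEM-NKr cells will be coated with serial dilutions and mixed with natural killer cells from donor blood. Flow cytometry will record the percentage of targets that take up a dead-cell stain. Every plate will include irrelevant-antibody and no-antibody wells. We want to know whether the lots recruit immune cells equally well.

CEM-NKr will remain the target. The line is a concern when monocytes must engulf it, because uptake can stay at background, probably owing to its size. Evidence on that is mixed, so any later engulfment assay should check it against primary T cells. Our endpoint is killing by natural killer cells, which requires only contact, so the restriction does not apply. At each dose, we will subtract the percentage of dead targets with irrelevant antibody from that with test antibody, fit the curves, and report potency relative to the reference.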